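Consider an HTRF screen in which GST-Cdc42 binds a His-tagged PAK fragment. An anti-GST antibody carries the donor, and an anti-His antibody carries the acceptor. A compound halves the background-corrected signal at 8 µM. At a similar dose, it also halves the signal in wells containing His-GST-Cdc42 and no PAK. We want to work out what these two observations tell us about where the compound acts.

Write the control signal as S = D × (W + B), where D is detection efficiency, W is transfer within molecules, and B is transfer between them. GST dimerises, so B need not be zero. Interference lowers D, while a Cdc42 ligand could plausibly lower B. A falling S therefore cannot distinguish them.

Removing Cdc42 separates these explanations. Retain the compound and test His-GST with matched concentration, antibodies and buffer. Comparable inhibition means rejection. A flat curve calls for SPR on GST-free Cdc42, since this model is unproven and aggregation could mimic binding.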